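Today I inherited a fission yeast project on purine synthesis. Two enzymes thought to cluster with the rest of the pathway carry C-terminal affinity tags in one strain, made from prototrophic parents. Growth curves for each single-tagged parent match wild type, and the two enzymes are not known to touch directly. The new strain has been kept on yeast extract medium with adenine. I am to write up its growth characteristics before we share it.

I can't copy the parents' curves into this record, because the new strain has never had to make its own purines. I am reminded of budding yeast, where separately harmless C-terminal tags on Arg2 and Arg5,6 can together create an arginine requirement. That happens even though cleavage should keep the tag off the kinase that Arg2 binds. The lack of a known contact between my enzymes therefore clears nothing.

That precedent comes from plates in a single background, and my pair may well be fine. To find out, I'll wash wild type, both parents and independent double-tagged isolates, then spot tenfold dilutions from OD 0.5 on rich medium, minimal medium, and minimal medium plus adenine. If only the doubles fail and adenine restores them, the combination impairs purine synthesis.

I'll also record log2(final OD / starting OD) in liquid minimal medium and redilute, since stores might cover two doublings. Failure means sending the singles, or changing a tag and retesting. My write-up will specify the genotype tested, because a further mutation can change which pair fails.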